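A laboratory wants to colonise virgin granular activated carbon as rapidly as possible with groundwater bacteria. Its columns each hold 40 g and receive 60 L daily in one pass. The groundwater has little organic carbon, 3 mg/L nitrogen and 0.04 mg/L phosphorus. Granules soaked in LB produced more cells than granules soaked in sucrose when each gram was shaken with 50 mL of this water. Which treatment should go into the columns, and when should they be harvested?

A cell count reflects whichever ingredient runs out first, so begin with demand. A load of 24 mg sucrose per gram contains 10 mg carbon, or 0.83 mmol. At a molar C:N:P ratio of 100:10:1, complete consumption calls for about 1.2 mg nitrogen and 0.26 mg phosphorus, probably an overestimate.

Dividing demand by concentration gives the water required per gram, which is 0.4 L for nitrogen and 6.5 L for phosphorus. The flask supplies only 0.05 L. Growth on sucrose stalls there, while LB draws on its own minerals.

In a column, volume accumulates, so supply per gram equals concentration × flow × time ÷ dry mass. Eight days provides 12 L per gram, exceeding both requirements. The advantage then shifts to a substrate that resists washing out, and sucrose can produce several times more attached cells than LB.

Load sucrose and harvest near day eight, since biomass declines afterwards. That date is an approximate guide from one groundwater and does not follow from the arithmetic. Check it by sampling over time beside an unloaded column.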